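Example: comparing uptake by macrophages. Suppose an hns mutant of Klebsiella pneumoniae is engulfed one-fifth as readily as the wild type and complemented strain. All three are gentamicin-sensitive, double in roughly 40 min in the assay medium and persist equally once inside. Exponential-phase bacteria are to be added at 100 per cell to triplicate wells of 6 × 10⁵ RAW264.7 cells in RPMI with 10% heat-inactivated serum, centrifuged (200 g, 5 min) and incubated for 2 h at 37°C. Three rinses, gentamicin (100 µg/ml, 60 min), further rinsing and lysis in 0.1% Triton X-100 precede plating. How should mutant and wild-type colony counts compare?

I start with what a colony represents here: a bacterium that was engulfed, sheltered from gentamicin and released alive. Equal growth in the medium keeps the extracellular doses comparable, and equal persistence inside means that survival won't distort the ratio. All three strains are gentamicin-sensitive, so an hour at 100 µg/ml with rinsing should leave little extracellular background.

My first concern is saturation. Each well receives 6 × 10⁷ bacteria, and three doublings could take that to roughly 5 × 10⁸. If the macrophages filled up with wild type early, the mutant could catch up and narrow the gap. That would require uptake to be near capacity for much of the incubation. Encapsulated Klebsiella is taken up inefficiently without active complement, so I expect modest compression at most. The medium may acidify late on, but all strains impose a similar load, and two hours is unlikely to strip the monolayer from one set of wells selectively.

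I also wonder whether the mutant's altered surface affects handling. Losing H-NS can increase capsule, which could make it sediment less well. However, 200 g for five minutes only partly deposits any of these strains, and two hours of contact follow, so any effect should be small beside a fivefold difference. At the other end, the mutant would need to be unusually detergent-sensitive to lose many colonies during lysis. Klebsiella's outer membrane readily withstands brief exposure to 0.1% Triton, and I see no reason to expect that protection to fail.

I expect the mutant to give about one-fifth as many colonies as the wild type, a reduction of roughly 80% or 0.7 log, with the complemented strain close to wild type. For example, 10⁵ wild-type CFU per well would correspond to about 2 × 10⁴ for the mutant.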